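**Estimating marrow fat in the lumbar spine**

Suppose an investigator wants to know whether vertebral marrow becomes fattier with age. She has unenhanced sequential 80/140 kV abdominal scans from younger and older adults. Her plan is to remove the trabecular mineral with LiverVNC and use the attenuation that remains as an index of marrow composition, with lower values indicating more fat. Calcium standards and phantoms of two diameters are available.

Most analysts would enter a calcium ratio and accept the remaining defaults. However, the software's size correction is scaled for iodine. In a sequentially scanned abdomen, it causes about a fifth of the calcium to be missed, and this stays in the marrow image. Dense young vertebrae retain the most, so age-related bone loss can masquerade as fat gain.

The remedy is to disable the iodine beam-hardening correction and supply a ratio measured at the subjects' size. Scan the standards at both diameters, regress low-energy on high-energy HU, and use the appropriate slope. Match the basis materials to the background and calibrate enhancement for each size. Before interpreting marrow, confirm that the subtracted standards all agree with a calcium-free one. Lower the ratio if they brighten with concentration, and raise it if they darken.

Two diameters are needed because ratios can climb with size in sequential imaging yet decline in split-filter imaging, where default abdominal results may saturate high or low. These expectations derive from a single scanner and need local confirmation.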